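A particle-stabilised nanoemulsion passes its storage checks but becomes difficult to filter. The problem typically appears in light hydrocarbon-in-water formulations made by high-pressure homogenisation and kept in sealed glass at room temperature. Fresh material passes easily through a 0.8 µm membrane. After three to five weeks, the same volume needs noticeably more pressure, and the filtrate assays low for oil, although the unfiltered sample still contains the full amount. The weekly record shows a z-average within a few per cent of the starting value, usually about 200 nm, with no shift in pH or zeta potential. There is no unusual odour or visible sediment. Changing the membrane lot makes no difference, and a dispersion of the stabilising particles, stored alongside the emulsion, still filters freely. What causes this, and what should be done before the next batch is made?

The likeliest cause is a population of oversized droplets formed by Ostwald ripening. Light hydrocarbons dissolve enough in water to migrate from small droplets to larger ones, which eventually block the membrane and hold back oil. Your checks can miss this because the DLS z-average can stay nearly flat for weeks while the size distribution broadens or splits in two.

Coalescence of poorly covered droplets comes next, followed by flocculation. Your controls make the membrane and aggregation of the particles alone unlikely.

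Before the next batch:

1. Check your DLS records for a clear rise in polydispersity, which signals broadening. Compare fresh and aged material by analytical centrifugation, which separates droplets by size before detecting them. Look for a wider distribution, coarse tail or second population.

2. Examine both by microscopy, including the top of an undisturbed bottle, using Nile red to identify oil. Separate large droplets indicate ripening or coalescence, while clusters indicate flocculation.

3. Make small trials comprising a control, one with about 5% of the oil replaced by squalane or hexadecane before homogenising, and one with 50% more particles. The insoluble oil opposes ripening, while extra particles limit coalescence but can speed ripening, so the successful trial gives you both the likely cause and the fix.

4. If you find clusters, lower the ionic strength or adjust the pH to increase particle charge. Extra particles also help when droplets are bridged by a shared layer.

5. Follow the trials for six weeks in full, tightly sealed vials. Each week, invert gently, measure the distribution by centrifugation, filter a fixed volume at constant pressure, and record the time and oil recovery. Count droplets above about 0.8 µm by single-particle optical sizing if available, and add distribution width and filterability to the storage specification.

If production cannot wait, I would include the insoluble oil now. Should that fall short, raise it to 10% or more, or use a less soluble hydrocarbon. If the formula is fixed, remove the initial coarse droplets by filtering when fresh and set a use-by time of about two weeks. Prefiltering aged material may restore flow, but it will still remove oil.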